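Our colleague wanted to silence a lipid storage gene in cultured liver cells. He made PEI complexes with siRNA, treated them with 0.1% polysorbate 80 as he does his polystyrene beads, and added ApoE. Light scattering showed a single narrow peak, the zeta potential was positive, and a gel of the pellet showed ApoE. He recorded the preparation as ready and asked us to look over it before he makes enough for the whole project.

The usual approach of precoating with surfactant and checking the particles in buffer is sound for solid beads, but it can approve polyplexes that deliver almost nothing. Polysorbate 80 can suppress their uptake to background even as it increases bound ApoE. It can do this to PEI complexes without any protein present. His three checks would all miss the loss. The mechanism is unsettled, and cutting the concentration may simply destabilize the complexes.

We recommend remaking them without surfactant before scaling up. The PEI required, in pg, is pmol siRNA × nucleotides per duplex × N/P × 43. At a starting N/P of 7, 200 pmol of a 42-nucleotide duplex needs about 2.5 µg. He should add this to the RNA in 10 mM HEPES, pH 7.2, and let it stand for half an hour. ApoE then goes in at 12.5 µg/mL for an hour at room temperature, a provisional level to be tuned against uptake.

The missing test is in cells. Using a 24-well plate and 50 pmol labelled siRNA per well, he should compare the new preparation, his original one, volume-matched uncoated complexes and free siRNA. A polysorbate-only polyplex would isolate the surfactant's effect. After 24 hours in serum-free medium, he should quench outside fluorescence with trypan blue and read the cells by flow cytometry, measuring knockdown separately.

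He can still assess binding on another batch, with two 10-minute spins at 12,500 g and SDS-PAGE next to pure ApoE, but a vanished band is no reason to restore the precoat. PEI retains little ApoE and typically gains little. If silencing is inadequate, a hydrophobic polymer offers better prospects for both binding and uptake.

This advice has a small evidence base outside liver cells, so those controls are essential. Competition with receptor-associated protein would test whether any benefit involves ApoE receptors.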